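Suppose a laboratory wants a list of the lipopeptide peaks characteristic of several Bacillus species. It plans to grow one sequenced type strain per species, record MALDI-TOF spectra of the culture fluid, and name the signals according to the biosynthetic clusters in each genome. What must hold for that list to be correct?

A peak requires that the genes be present and expressed, the synthetases be active, and enough product reach the sampled fraction and survive preparation. Finding a cluster establishes only the first condition.

The chain does break in type strains. B. pumilus DSM 27 and B. licheniformis DSM 13 have their clusters yet show no pumilacidin and no lichenysin, respectively. Whether the genes are idle or the yield is tiny, there is no peak to name. Labels must therefore come from the exact strain's spectra, checked by fragmentation.

Next, a failed preparation also leaves peaks missing. Separating that from a negative strain requires a confirmed producer grown and processed in parallel.

Finally, compounds distribute differently. Surfactins and lichenysins appear in both fluid and surface extracts, whereas pumilacidins appear chiefly in the latter. Fluid commonly shows bacillibactin with or without lipopeptides, so strong signals there settle nothing.

The laboratory should thus measure both fractions from the same flasks at 24 and 72 hours, list only verified products, and mark those seen solely in the producer as undetected in the type strain under these conditions.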